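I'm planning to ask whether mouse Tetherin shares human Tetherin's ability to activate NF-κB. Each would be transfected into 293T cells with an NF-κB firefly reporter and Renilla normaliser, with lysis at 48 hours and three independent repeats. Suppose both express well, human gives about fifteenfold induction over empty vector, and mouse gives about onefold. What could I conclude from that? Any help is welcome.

Let's imagine that we call mouse Tetherin inactive and turn out to be wrong. Human Tetherin shows that the pathway and reporter work, and expression shows that the mouse protein is made, but neither shows that it can engage human partners. Could a species mismatch be hiding its activity?

We would need that mismatch to flatten a substantial response all the way to baseline. The relevant machinery, including TRAF2, TRAF6, TAK1 and the IKK complex, is highly conserved, and mouse signalling proteins commonly activate NF-κB in 293T cells. A difference in Tetherin itself, whose sequence has diverged considerably, is much more likely.

We might also have plenty of protein that never reaches the surface. However, mouse Tetherin can restrict virus release in human cells, so gross misfolding or mistrafficking is unlikely, and surface staining would readily confirm this.

With fifteenfold against onefold, we can conclude that mouse Tetherin lacks the human protein's ability to activate NF-κB on overexpression in this system. The likeliest reading is a real species difference in the protein. Repeating it in mouse cells would extend the claim to its native setting, but we don't need that to report this comparison.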